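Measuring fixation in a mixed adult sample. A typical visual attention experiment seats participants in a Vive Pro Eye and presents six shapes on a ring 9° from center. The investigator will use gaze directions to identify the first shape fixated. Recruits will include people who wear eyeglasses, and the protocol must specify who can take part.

Calibration status alone is a poor admission rule. Eyeglasses tend to fold the headset's lower flaps onto the tracking illuminators, even when the scene looks normal. In informal practice, calibration generally succeeds with the flaps turned down and the headset warmed to lessen fog. Inspect both and recalibrate before rejecting a recruit.

Even successful calibration leaves eyeglass wearers with larger, more variable errors. Validate each session using head-fixed targets at the shapes' positions and depth, taking mean angular error as accuracy and its standard deviation as precision. Admit participants whose gaze distinguishes adjacent shapes.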